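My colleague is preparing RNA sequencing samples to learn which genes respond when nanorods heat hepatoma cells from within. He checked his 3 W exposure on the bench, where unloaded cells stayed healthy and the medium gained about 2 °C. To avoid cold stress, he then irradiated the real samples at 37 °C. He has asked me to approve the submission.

Bench readings like these come from cells starting far below damaging temperatures, and from probes that may miss hotter illuminated spots. At 37 °C, tolerable power can be three to five times lower despite a negligible calculated thermal dose. His expression profiles may therefore reflect particle-independent injury.

Hold the submission. Expose unloaded cells at 37 °C to 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W, and measure viability and cell number after 24 hours. Remake the samples below the first decline. That check matters because the estimated drop has little supporting evidence.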